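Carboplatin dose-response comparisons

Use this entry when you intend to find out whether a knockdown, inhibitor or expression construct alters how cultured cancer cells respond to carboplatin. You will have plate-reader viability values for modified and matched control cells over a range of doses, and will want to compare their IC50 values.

1. Set up both 72-hour and 120-hour exposures. In OVCAR-3, miR-200c or miR-141 inhibition causes over tenfold resistance that only the longer one reveals. Elsewhere, this is an inexpensive precaution.
2. Keep the later plates even if another drug shifts early, because timing can differ between drugs.
3. Include lower doses and confirm continued untreated growth, so that the late curves are usable.
4. Normalize each line to its same-day untreated wells, so that IC50 values are comparable.
5. Record "no detectable difference through 120 hours" only when the curves overlap at both times.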